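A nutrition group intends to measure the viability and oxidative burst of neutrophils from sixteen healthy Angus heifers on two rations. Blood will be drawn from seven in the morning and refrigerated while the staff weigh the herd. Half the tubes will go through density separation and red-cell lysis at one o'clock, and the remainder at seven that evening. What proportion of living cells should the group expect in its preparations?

Move the start of isolation to ten o'clock or earlier, within three hours of the first bleed. Viability should then be near 90%, only a few points below that of fresh blood. On the proposed schedule, the group should expect about 80% in the one o'clock batch, along with a reduced burst. In the evening batch, a third or more of the cells will stain as apoptotic. Those figures would reflect handling and could easily be misread as a property of the heifers.

Refrigeration seems sufficient, but it does not preserve these cells for a working day. The decline sets in somewhere between three and six hours, and overall viability falls similarly in EDTA and acid citrate dextrose. The work should therefore proceed as follows.

1. Work backwards from the start of isolation, allowing for bleeding and transport. If sixteen animals will not fit, divide them among several mornings, with both rations represented each time.

2. Hold the blood at a steady 4°C. Avoid direct contact with ice, which can make cells clump.

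3. Write down when each tube is drawn and when its isolation begins, and give both rations the same spread of delays. This matters even for short waits, since bead phagocytosis, for example, already reads higher at three hours.

4. Test the schedule with two tubes from each of a few heifers. Process one immediately, and the other after the actual journey and the longest planned hold.

5. Measure burst in both preparations and stain with annexin V and propidium iodide. Exclude only debris, identify neutrophils with CH138A antibody, and count those negative for both stains as viable. Dye exclusion alone would count early apoptotic cells as living.

If the pairs differ meaningfully, try a shorter hold first. Unless they support a longer one, begin isolation by ten and weigh the herd afterwards.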